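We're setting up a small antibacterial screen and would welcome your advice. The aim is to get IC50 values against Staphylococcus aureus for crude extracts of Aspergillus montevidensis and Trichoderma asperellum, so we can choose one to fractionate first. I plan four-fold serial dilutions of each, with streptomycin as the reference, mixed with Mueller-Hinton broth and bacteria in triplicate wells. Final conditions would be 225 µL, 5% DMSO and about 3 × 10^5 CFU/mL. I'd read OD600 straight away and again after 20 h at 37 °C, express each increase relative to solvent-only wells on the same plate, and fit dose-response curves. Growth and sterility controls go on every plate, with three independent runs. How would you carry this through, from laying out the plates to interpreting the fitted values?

Let's follow the extract from its DMSO stock into broth, where some may precipitate or add colour. Subtracting the initial OD removes stable colour, while bacteria-free extract wells reveal later changes. Any interference would have to rival the growth signal, which is plausible mainly at the highest doses.

Next, the dissolved compounds meet the bacteria. Our 5% DMSO may slow growth, but S. aureus generally tolerates it and the controls match. A temperature drift of a few degrees affects both extracts and controls together, so it is unlikely to reverse a severalfold potency difference.

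We can proceed as planned. We dilute in DMSO and add 11.25 µL per 225 µL well, preparing streptomycin in water and matching its final DMSO. Both extracts go on each plate, with about eight concentrations, scattered solvent controls and liquid-filled perimeter wells. After checking growth and sterility, we calculate 100 times each blank-corrected OD increase divided by the solvent increase, then fit a four-parameter logistic against log concentration per run. We report geometric mean IC50s in µg/mL, or "greater than the top dose" if inhibition never reaches 50%. We fractionate the consistently more potent extract first, settling close results with two-fold dilutions and remembering that crude potency reflects both abundance and activity.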